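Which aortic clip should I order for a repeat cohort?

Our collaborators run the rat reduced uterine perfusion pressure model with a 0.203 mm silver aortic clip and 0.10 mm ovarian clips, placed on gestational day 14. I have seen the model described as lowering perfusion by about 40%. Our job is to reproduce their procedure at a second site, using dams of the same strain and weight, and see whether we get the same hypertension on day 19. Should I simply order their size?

Best answer: Yes, order the 0.203 mm clip. That size becomes a problem when a protocol requires a moderate fall in aortic flow at placement, because customary gaps nearly occlude the vessel. An acute reduction of 35–40% would mean starting near 0.43 mm and calibrating with a flow probe. Your job, however, is to reproduce an existing procedure, so you have no flow target to miss, and a wider clip might not give the same hypertension. Match their surgery, state the gap in your methods, and describe the restriction as severe.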